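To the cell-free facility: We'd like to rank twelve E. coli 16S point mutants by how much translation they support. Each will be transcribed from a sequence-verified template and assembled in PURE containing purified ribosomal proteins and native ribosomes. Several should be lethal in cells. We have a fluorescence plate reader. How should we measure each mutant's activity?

Reply: Lethality needn't concern you, since these subunits will never have to support a cell. The harder matter is measuring a weak activity beside a vigorous one of the same kind. That takes a private substrate, and whatever the vigorous partner does with it gets credited to the weak one.

Your private substrate would be a reporter with an orthogonal Shine–Dalgarno (SD) sequence, matched to an anti-SD in each mutant. If native ribosomes also read it, dead mutants will seem partly functional and weak ones may become indistinguishable.

Start with a published pair, but test it in your own PURE before building twelve constructs. Experience varies between labs, from no detectable leak to roughly a tenth of normal expression. Using native ribosomes alone, express its output as a fraction of that from a normal-SD reporter.

Should it leak, one option is to replace the standard strong SD and the native anti-SD with their complements, which can reach assay background, around 2%. Such subunits still translate other messages, but your ranking only requires that native ribosomes leave the reporter alone. Compare both pairs in an otherwise unmutated 16S, and build the panel on the one with low leak and the better ratio of matched to native output.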